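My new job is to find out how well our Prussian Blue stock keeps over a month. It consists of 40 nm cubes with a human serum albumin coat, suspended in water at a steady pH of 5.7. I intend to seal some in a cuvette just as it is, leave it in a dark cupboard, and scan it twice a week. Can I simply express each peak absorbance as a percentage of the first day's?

Before choosing a baseline, I should ask whether anything besides aging separates the first scan from the later ones. A reading in water is a poor baseline when these particles are transferred into pH 7.4 phosphate. There the rise in pH shifts a reversible acid-base equilibrium, and the band moves toward shorter wavelengths and shrinks by around a fifth in seconds. Comparing across that transfer makes the jump look like lost material.

My sample undergoes no transfer. It starts in its own water at pH 5.7 and is still in that water, at that pH, for the last scan. Nothing sets off the jump, so there is nothing to correct for, and the first day's reading already represents the conditions of the whole experiment.

The ordinary calculation is right, then. I'll blank against water, locate the maximum near 710 nm on the first day, and use that wavelength throughout. For each scan I'll enter 100 × A(that day) / A(first day) in the storage log, with the initial water reading as 100%.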